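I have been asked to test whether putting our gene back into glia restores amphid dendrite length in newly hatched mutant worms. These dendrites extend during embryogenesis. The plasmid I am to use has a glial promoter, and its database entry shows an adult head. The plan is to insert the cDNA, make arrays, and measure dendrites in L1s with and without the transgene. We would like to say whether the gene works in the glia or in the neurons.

An adult head cannot tell me where this promoter is active while the dendrites grow. If it is on in embryonic neurons, even briefly, I could get full rescue and reach the wrong conclusion. The excretory cell promoters pgp-12 and glt-3 are the warning here, since their existing reporters are expressed in other embryonic tissues. I suspect that has something to do with how the transgenes are built. My glial fragment needs its own inspection.

First I will put a fluorescent reporter behind the exact fragment, at the copy number intended for rescue. Coexpressing it from the rescue construct is simplest. Then I will image whole embryos from before dendrite extension until hatching, using markers to distinguish glia from neurons and epidermis. I need to see both that the glia express it in time and that other cells do not. A single-copy version would get the same inspection, as would any neuronal driver I use for comparison.

If other cells express it, I will try another glial promoter and image again. If none is clean, I will make mosaics and ask whose genotype predicts dendrite length. Once I have a suitable line, I will measure L1 dendrites against siblings lacking the array.

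We may also want to ask whether glia need the protein, by tagging it with ZF1 and expressing ZIF-1 from the verified driver. Endogenous ZIF-1 degrades tagged proteins in early somatic cells, so I would first compare hatching and dendrites in tag-only and untagged worms. If the tag causes defects, or the protein is needed early, I would retest in zif-1(gk117). I would also include driver-only animals and put the tagged allele over a null to look for incomplete depletion.

I will build the reporter-linked construct this week and book embryo imaging before any dendrite measurements.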